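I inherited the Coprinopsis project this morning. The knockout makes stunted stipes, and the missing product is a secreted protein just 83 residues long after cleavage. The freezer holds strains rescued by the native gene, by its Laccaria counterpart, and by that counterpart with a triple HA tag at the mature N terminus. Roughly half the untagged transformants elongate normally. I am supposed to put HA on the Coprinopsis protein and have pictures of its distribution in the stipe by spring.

What do those strains actually tell me? Both proteins do the job, and one tolerates HA. Ours might pack its N terminus differently and lose everything with that same insertion. I know of no reliable odds, so I have to test it.

If the fusion is dead, picking fifty more transformants buys me nothing. My effort belongs in different constructs, so I'll clone single HA and C-terminal versions alongside the requested one. I'll also revive the tagged Laccaria strain now.

For a 95% chance of seeing a rescuer from a fully active construct, I need ln(0.05)/ln(1 − 0.5) lines, which rounds up to five. I'll measure their stipes beside wild type, knockout and untagged rescue, then blot for size and secretion. Several stunted lines secreting intact fusion would mean redesign, however convincing the staining. Inactive protein can still arrive at the right address.

Should nothing rescue, the spring pictures will show the working Laccaria fusion, labeled as a surrogate. I also need an antibody to check untagged Coprinopsis protein in wild-type fractions, with compartment markers and a lysis control. One that only works on westerns will do.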